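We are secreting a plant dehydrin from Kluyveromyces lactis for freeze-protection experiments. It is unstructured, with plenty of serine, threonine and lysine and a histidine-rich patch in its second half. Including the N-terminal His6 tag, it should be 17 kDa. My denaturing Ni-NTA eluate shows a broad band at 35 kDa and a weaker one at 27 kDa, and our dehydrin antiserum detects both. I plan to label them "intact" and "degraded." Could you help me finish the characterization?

Send both bands for Edman sequencing, especially the upper one, and ask the facility to look for mixed starts. Yeast proteases cut exposed chains, and O-mannosylation can slow the pieces enough to more than hide the loss. Even your 35 kDa band could be a fragment. Denaturing nickel capture does not exclude this, because tagless pieces can copurify.

Count the residues from each observed start to the construct's end and multiply by 110 Da. This gives an approximate upper bound on polypeptide mass. Then work through these steps.

1. Mark exposed lysines and arginines, where yapsins may cut, along with likely glycosylated stretches and the histidine patch. If one cut separates the tag from both features, a tagless glycosylated fragment is a leading candidate.

2. Compare anti-His and antiserum blots, ideally adding a C-terminally tagged construct. A band showing only the C-terminal tag suggests N-terminal loss. Search stained gels for small pieces that escape blotting.

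3. Confirm identity by peptide mass spectrometry with a nonspecific cleavage search. Leader peptides may come from minor species, and long or glycosylated peptides may be missed.

4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. PNGase F leaves O-glycans attached. Without N-glycosylation sites, staining and a downshift support O-mannosylation. Do not read length from the digest, which may be incomplete or contain proteases.

5. Purify again with protease inhibitors. An unchanged pattern points to cleavage before purification. If you try a protease knockout, resequence, since another enzyme may cut nearby.

Your labels should account for the starts, both blots, resin binding and any small pieces. The evidence for this behavior is narrow, and binding through native histidines is an inference you could test by mutating the patch. Reserve "intact" for a band with both ends demonstrated. Meanwhile, report apparent mass and reactivity, and note possible truncation.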